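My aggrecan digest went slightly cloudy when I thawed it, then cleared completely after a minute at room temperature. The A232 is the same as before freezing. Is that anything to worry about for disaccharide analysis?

No, that is nothing to worry about. Freezing concentrates salts and protein, which can briefly come out of solution and then redissolve on warming. The disaccharides tolerate freezing well, and the unchanged A232 indicates that you haven't lost them.

Let the tube reach room temperature and vortex it before sampling, because thawed solutions can be layered. Spin at about 14,000 g for 5 minutes, as you would before any injection, and carry on with the supernatant. If you expect to repeat the analysis, aliquot the remainder now and keep it at −20 °C or below.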